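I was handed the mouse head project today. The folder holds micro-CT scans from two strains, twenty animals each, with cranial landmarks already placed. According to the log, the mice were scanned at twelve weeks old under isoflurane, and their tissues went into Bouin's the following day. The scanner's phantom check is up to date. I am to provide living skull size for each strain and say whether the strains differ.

The mention of Bouin's makes me pause. Soft embryonic heads can lose around a quarter of their linear size in it, more than the 10–20% I might casually allow. If these were E10.5 heads scanned after that treatment, I would start by dividing centroid size by 0.735. Since experience is mixed across labs, I would also check that number on embryos measured both fresh and fixed.

But these animals were alive under anaesthetic when the images were made. The fixative came a day later, so there is no fixation loss in the coordinates. These are also ossified skulls, for which I would never assume an embryonic factor.

The ordinary analysis will do. I will inspect landmark placement, exclude scans blurred by movement, and convert the coordinates to millimetres. For each skull, I will sum the squared distances of the landmarks from their centroid and take the square root. Then I will report the strain means and their difference with a confidence interval, accounting for sex if necessary. The sizes go into the table as measured.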